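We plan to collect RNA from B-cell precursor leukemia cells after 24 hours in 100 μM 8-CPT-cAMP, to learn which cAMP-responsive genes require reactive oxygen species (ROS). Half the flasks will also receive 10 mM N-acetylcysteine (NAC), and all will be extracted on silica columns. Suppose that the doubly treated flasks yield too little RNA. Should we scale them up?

The gene list will be defined by whatever one inhibitor takes away. Such a list absorbs the inhibitor's other effects, because subtraction cannot tell why a signal disappeared. Amyloid researchers meet this when a blocker of cluster formation on fibrils also neutralizes clusters made elsewhere, which are then wrongly traced to fibrils.

Here the other effect is apoptosis. These cells tolerate NAC or 8-CPT-cAMP, but expect the two together to kill a third or more within a day, with no DNA-damaging treatment. The killing appears separate from ROS removal. Poor yield could be a symptom of it, and larger flasks would merely supply enough RNA to mislabel the changes in dying cells as ROS-dependent.

Replace NAC with 100 μM ascorbate, given an hour before the agonist at 4 × 10⁵ cells/mL. Before extracting anything, measure 24-hour propidium iodide uptake with vehicle, each compound and the combination. Collect RNA once the combination proves no more lethal than its components and CellROX Green confirms that ROS fall.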